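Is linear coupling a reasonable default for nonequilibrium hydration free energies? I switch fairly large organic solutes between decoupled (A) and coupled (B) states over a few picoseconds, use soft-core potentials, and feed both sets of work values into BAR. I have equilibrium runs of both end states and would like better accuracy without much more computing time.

For large solutes you can usually do better. Linear coupling leaves water inside the appearing molecule until late, and its hurried escape dissipates work.

Keep your soft cores and adopt the enveloping distribution sampling potential, U = −(kT/s) ln[(1−λ)exp(−sU_A/kT) + λexp(−s(U_B−E)/kT)].

Avoid its customary positive s and fixed offset, which favor the state already lower in energy and can create barriers. Instead, compute the mean μ and standard deviation σ of ΔU = U_B−U_A from each equilibrium run. Slide the offset as E = (1−λ)μ_A + λμ_B, and start from s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B). Together these make ΔU track E, so stubborn water provokes earlier cavity formation.

Sweep λ linearly both ways, include the sliding offset in the work, and correct BAR's A-to-B answer by adding E(1).

Allow roughly 5–10 ps, since 1 ps is unreliable on either path. Expect little benefit for small solutes, charge-only changes or equilibrium hydration calculations. Molecular evidence covers one force field and excludes protein binding, so verify that (⟨W_forward⟩ + ⟨W_backward⟩)/2 drops in your own system.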